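It is easy to take every βIII-tubulin-stained strand leaving a cultured retina for a regrowing nerve fibre. Yet some migrating support cells also make this "neuronal" protein, especially after the blood supply has been interrupted, and they inflate the apparent recovery. A label's reputation can outrun its testing, so that two cell types get reported as one.

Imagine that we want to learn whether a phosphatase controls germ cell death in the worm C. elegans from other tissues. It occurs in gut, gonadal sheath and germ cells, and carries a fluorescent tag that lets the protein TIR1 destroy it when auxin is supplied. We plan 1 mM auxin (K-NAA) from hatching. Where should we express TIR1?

The promoter driving TIR1 is our label. If it quietly includes germ cells, as the stain includes support cells, an internal job will look like a signal from outside.

The customary "soma-only" construct, eft-3p::TIR1 with the unc-54 3′ UTR, can strongly deplete germline proteins, probably through weak expression there. Evidence across labs is inconsistent, so check germ-cell fluorescence for every driver against tagged worms without TIR1. Compare sun-1p for germ line, ges-1p for gut and lim-7p for sheath. Conclude outside control only if somatic depletion changes cell death while germ cells keep their phosphatase.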